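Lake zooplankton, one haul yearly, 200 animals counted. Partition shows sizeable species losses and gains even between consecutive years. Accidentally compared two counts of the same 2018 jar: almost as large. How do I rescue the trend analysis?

Use that duplicate as a first estimate of your noise floor. It suggests most apparent turnover comes from scarce species slipping in and out of a 200-animal count.

- Recount several jars spanning the series, ideally with one analyst, to measure the noise properly.
- Randomly split each year's count into halves and partition them against each other, both ways. This zero-year baseline keeps real change out of the noise. Compare years using those same halves, scaled to biomass per litre, and report whether the excess grows with time apart. Halves overstate noise for full counts, and may miss clumping, so check against recounts thinned to 100.
- If jars survive, count more animals and scan each whole sample for large, rare species, scaling by the fraction examined.

Otherwise, pool equal blocks of years or analyse common species and functional groups. Recounts and splits miss patchiness and seasonal timing, so take three replicate hauls next visit and keep the date consistent.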